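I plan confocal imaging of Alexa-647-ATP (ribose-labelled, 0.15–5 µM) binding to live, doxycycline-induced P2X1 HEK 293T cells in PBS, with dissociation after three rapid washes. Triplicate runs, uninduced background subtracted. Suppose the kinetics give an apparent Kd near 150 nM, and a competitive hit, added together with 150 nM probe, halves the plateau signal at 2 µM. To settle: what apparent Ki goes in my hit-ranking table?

For competition at equilibrium, Ki = IC50/(1 + [probe]/Kd). With the probe at its Kd, occupancy starts at one half and falls to one quarter when the competitor reaches twice its own Ki.

The bulky dye could make the probe bind or activate P2X1 differently from ATP. However, the correction uses the probe's own measured Kd, so it need only compete for the same site. Even a large affinity difference from ATP would not change the calculation.

The probe is also likely to act as an agonist, desensitising P2X1 and promoting internalisation. Trapped fluorescence would mislead if it made up much of the plateau, but that would show as intracellular puncta and a signal that resists washout. Adding both ligands together avoids giving the probe a head start, and a stable membrane plateau supports treating the system as near equilibrium. Desensitisation mainly means that the value describes a largely desensitised receptor population. Nothing about the PBS, washes or doxycycline suggests a comparable distortion of the plateau ratio.

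The table entry is therefore 2 µM/(1 + 150/150), giving an apparent Ki of about 1 µM, noted as measured against 150 nM Alexa-647-ATP on live cells in PBS.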